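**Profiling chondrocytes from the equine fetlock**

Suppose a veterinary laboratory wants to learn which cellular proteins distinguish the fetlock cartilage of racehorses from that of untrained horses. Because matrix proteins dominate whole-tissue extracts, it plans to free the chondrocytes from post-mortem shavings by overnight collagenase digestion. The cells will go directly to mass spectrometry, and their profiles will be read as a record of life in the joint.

A living cell can respond to the procedure that isolates it. In human osteoarthritic knee cartilage, chondrocytes digested alive overnight differ in hundreds of proteins from those fixed beforehand, and contain about a hundred times as much of the stress protein HMOX1. Most proteins show no clear shift. Lightly fixed human tissue still gives up its cells, with some 7,000 proteins measurable. These findings are not established for the horse, so equine work should begin with a split comparison.

1. Choose the proteins on which the conclusions will depend. Collect cartilage from three or four horses, reserve a little undigested, and halve the remainder from each animal.
2. Fix one half immediately, treating 1.5 g of fragments with 0.1% paraformaldehyde for 2 hours at 4°C. Wash in PBS. It is essential that this precede any enzyme.
3. Digest both halves in 0.1% pronase for 1 hour, then in 0.1% type I collagenase overnight with agitation. Carry out both incubations at 37°C in high-glucose DMEM containing 10% fetal bovine serum.
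4. Give the cells from the unfixed half the same fixation after digestion, so that the halves differ in its timing.
5. Wash and count the cells, lyse them in 5% SDS buffer, and immunoblot equal cell numbers for the targets and HMOX1.

A difference between halves does not reveal which is closer to the joint. One untested possibility is that fixed cells lose protein while being digested, and their copy numbers should never be presented as native values.

Where targets agree and HMOX1 is much lower in the half fixed first, retain the ordinary digest for those targets, recognizing that digestion could have altered both halves. Where HMOX1 also agrees, fixation may have failed, so compare with the reserved tissue. Where targets consistently differ by more than 1.5-fold, fix all study samples before digestion and confirm those targets in undigested cartilage.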